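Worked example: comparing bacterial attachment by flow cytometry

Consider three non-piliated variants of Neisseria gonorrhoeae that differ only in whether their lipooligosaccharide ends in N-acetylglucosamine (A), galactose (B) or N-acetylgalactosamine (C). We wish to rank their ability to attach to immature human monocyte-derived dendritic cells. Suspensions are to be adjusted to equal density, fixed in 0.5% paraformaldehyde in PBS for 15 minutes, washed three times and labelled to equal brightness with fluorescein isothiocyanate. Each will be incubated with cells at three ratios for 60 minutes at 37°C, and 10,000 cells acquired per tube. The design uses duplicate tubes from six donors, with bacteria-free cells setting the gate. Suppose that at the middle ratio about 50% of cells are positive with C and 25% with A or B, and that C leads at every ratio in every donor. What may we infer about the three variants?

The first question is whether preparation preserves the feature being compared. Formaldehyde and fluorescein isothiocyanate react chiefly with free amines on proteins and phosphoethanolamine groups. Galactose has no amine, and the nitrogens of the other two sugars are acetylated, so all three termini should survive. Both reagents alter surface charge and may impair protein adhesins, but those targets are shared, making a spurious twofold advantage for C unlikely. Fixation also limits autolysis in PBS and prevents phase variation during the assay. Three washes should leave too little fixative to harm the cells. Unbound dye must likewise be washed away, and the incubation medium needs calcium for C-type lectin binding, as ordinary culture medium provides.

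The incubation does more than allow attachment. In an hour at 37°C, dendritic cells ingest bacteria, and the cytometer counts both surface and internal organisms. However, ingestion begins with attachment, and a cell scores once in either case. Acidification could dim internal fluorescein, but to create this ranking it would have to erase the signal from half the cells carrying A or B while sparing those carrying C. That is implausible with equally bright bacteria, the mild early acidification of dendritic cell phagosomes and a lead that persists at every ratio.

It may therefore be inferred that C associates with immature dendritic cells more efficiently than A or B, giving about twice as many positive cells at the middle ratio, while A and B are not distinguished. Terminal N-acetylgalactosamine favours the interaction, plausibly through the lectin MGL, although identifying the receptor would require blocking it. The ranking applies to fixed bacteria, and the percentages include cells that ingested them after attachment.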